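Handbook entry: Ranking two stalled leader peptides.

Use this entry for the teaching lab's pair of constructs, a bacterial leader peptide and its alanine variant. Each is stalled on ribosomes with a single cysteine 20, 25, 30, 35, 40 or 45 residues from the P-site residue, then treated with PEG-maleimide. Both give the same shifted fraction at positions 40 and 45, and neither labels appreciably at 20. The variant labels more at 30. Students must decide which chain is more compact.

1. Look at the outermost positions first. Raw labelling can reverse a ranking when constructs level off at different values outside the ribosome. These two share one plateau at 40 and 45, so that problem is absent.

2. Compare the background-corrected fractions, shifted/(shifted + unshifted), directly. Dividing both series by the same plateau would leave their order unchanged.

3. Report the original peptide as more compact. Its lower labelling at 30 shows that it is more protected at that distance, so more of its residues fit inside the tunnel.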